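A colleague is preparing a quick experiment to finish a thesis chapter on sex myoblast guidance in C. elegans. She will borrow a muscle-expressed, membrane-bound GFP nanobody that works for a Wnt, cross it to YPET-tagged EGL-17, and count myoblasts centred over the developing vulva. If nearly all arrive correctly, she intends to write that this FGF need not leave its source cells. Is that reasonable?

That conclusion would be wrong. Morphotrap in body wall muscle does not visibly capture YPET-tagged EGL-17, despite working for Wnt, so myoblasts arrive normally even though they need dispersed FGF. A trap's phenotype counts only when the ligand accumulates on it and falls in target cells. She should instead express the receptor EGL-15(5a) in that muscle, which partly depletes the ligand and misplaces about half the myoblasts. For the chapter's main test, she should tether endogenous EGL-17, which disrupts essentially all their migrations, and show that the tethered form remains active by expressing it in muscles touching the myoblasts of otherwise wild-type animals.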